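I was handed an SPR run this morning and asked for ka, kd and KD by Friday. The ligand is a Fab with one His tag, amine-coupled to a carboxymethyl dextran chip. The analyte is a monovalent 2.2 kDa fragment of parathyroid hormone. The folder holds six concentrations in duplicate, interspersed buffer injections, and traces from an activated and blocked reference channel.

SPR response follows mass, so losing even 1% of this Fab would erase over a fifth of the peptide's maximum signal. I should therefore think about what holds it down.

When a Fab hangs from an anti-His surface by one tag, antigen binding can apparently release some of it. Buffer blanks cannot reproduce that loss, and the resulting sag and negative tails call for fitting the phases separately. This Fab, though, is amine-coupled. Its attachment is covalent and its tag plays no part, so that route of loss is closed. I can use the standard analysis.

I will subtract the reference channel, then the buffer injections, and fit both phases at all concentrations globally to dR/dt = ka × C × (Rmax − R) − kd × R. The curves will share ka, kd and Rmax, with association kept whole and dissociation decaying to zero. Once I have checked the residuals and the agreement between duplicates, I will send both rates and KD = kd/ka, labeled as values for an amine-coupled Fab.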